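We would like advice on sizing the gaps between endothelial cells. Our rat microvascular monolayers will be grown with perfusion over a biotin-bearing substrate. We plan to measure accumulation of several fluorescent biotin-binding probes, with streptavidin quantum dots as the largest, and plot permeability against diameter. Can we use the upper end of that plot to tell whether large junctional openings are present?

Leave the dots off that curve. Their baseline apparent permeability in such monolayers is some four times that of avidin, the reverse of what diameter predicts. Including them could suggest large openings in a sound barrier. It has yet to be settled whether their signal represents passage at all, as opposed to dots on or within cells.

Make FITC-avidin your small probe and phycoerythrin-NeutrAvidin your large one. Establish in bare coated channels that the response is linear and capture is unsaturated. Supply each individually at 0.09 µM in Ringer's plus 1% albumin, and collect a 20-minute series, imaging during a quick tracer-free wash every 2 minutes. Multiply each slope by the volume-to-wall-area ratio and divide by luminal intensity.

Then open the barrier with 10 nM platelet-activating factor and map deposits against cell boundaries. Expect avidin to trace junctions and the larger protein to mark points where three cells meet. Give dots their own apparent permeability panel, and draw your conclusions about openings from the two proteins.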